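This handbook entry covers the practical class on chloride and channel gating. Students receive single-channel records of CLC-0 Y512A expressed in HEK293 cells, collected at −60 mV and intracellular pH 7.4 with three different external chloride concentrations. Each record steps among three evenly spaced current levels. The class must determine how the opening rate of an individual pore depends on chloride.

Y512A still closes its slow gate frequently, despite its reputation for suppressed inactivation. Some closures last under 200 ms and resemble fast closures, so deleting only visible gaps leaves the opening rate too low.

1. View a copy filtered at 5 Hz, because suppressing fast flicker exposes slow closures.
2. Idealize a separate 100 Hz copy, which preserves fast gating.
3. Plot cumulative zero-current dwells semilogarithmically and fit the initial straight portion for τ₀, because the tail contains slow closures.
4. Delete zero-current events exceeding 5τ₀, typically about 50 ms, with their time and their entry and exit transitions. This costs under 1% of true fast closures.
5. Calculate α = (N₀₁ + N₁₂)/(2T₀ + T₁), where Tᵢ is the retained time with i pores open and Nᵢⱼ counts transitions from i to j.
6. Compare α with N₁₂/T₁, which ignores zero-current time and will be larger if contamination remains.
7. Refit τ₀ at every concentration, because chloride changes fast gating and therefore the appropriate cutoff.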